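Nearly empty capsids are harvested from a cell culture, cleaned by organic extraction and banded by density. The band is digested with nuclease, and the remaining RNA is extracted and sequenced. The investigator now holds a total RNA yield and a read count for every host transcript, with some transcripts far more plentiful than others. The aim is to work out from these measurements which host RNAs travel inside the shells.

A transcript's amount in the band is C + B, where C is cargo and B is cellular RNA that survives purification independently. When C is small, even plentiful reads may be mostly B.

Equal numbers of capsid-free cells, processed identically and sampled at the same gradient position, estimate B. The ratio is therefore (C + B)/B, and only values significantly above one identify candidates.

Approximate it as particle counts per million divided by mock counts per million, across replicates. Because sequencing gives proportions, confirm amounts by RT-qPCR on equal fraction volumes.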